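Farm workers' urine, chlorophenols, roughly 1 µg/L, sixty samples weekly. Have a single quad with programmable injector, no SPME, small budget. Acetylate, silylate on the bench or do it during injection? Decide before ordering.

Acetylate. It works directly in the aqueous sample, costs very little, and gives stable derivatives that should reach 1 µg/L in SIM.

- Add internal standard to 5 mL of urine, ideally a labeled chlorophenol. Hydrolyze with 1 mL of concentrated HCl, tightly capped, at 90 °C for an hour, since much is excreted as conjugates.
- Cool, neutralize with NaOH, and add potassium carbonate to about pH 10 to 11.
- Add 200 µL of acetic anhydride and shake for five minutes, venting the carbon dioxide.
- Extract with 1 mL of hexane, centrifuge, and dry over sodium sulfate.
- Inject 10 µL in solvent vent mode, starting near 40 °C. Gentle venting preserves the monochlorophenols.

Bench silylation needs dry extracts, adding labor and evaporation losses, so keep it as the fallback if interferences hide an acetate peak. Derivatizing during injection only pays if you already have dry SPE extracts and a suitable autosampler, and it means more inlet maintenance.

Order the reagents, standards, PTFE-lined tubes and spare deactivated liners, checking whether acetic anhydride needs paperwork locally. Before starting the weekly batches, run a reagent blank and pooled urine with and without a 1 µg/L spike, since background is common. Calibrate through the whole procedure, and measure creatinine to correct for urine dilution.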